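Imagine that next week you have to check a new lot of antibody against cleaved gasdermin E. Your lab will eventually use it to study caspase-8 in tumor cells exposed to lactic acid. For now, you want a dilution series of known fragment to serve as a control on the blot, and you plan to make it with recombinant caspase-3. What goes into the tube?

The amount of fragment in a digest depends on the particular enzyme, its substrate and the buffer around them. Caspase-8 is a good example. Give it gasdermin E in standard buffer and you see little cutting, but at pH 6.5 you see markedly more. If you were assessing that pair, you would run pH 6.5 beside pH 7.4 before calling the cleavage weak.

Now look at which enzyme you are actually pipetting. It is caspase-3, and it cuts gasdermin E clearly at neutral pH. All you want from it is material for your antibody to recognize. It even cuts at the same site as caspase-8, so you get the right fragment for your later work. An acidic reaction would add nothing to this job.

So put 2 µM gasdermin E and 100 nM caspase-3 into your usual pH 7.4 buffer, and allow up to two hours at 37 °C. Keep some undigested protein to see whether the antibody also recognizes the intact form. Then stop the reaction, make your dilutions and run the blot.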